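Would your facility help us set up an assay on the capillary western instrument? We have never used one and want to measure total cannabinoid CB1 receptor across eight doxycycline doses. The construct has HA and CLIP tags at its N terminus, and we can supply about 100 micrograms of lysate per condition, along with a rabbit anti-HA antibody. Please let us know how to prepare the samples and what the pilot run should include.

I'm an AI assistant, so you'll need to book with your local core, but here is a pilot to take to them. Your 100 µg per condition is ample, as each well needs only a few micrograms.

Bring an anti-SNAP antibody that recognizes CLIP too. If your tags follow a signal peptide, anti-HA can miss the mature, glycosylated receptor even after denaturation, giving a convincing dose response from precursor alone. Your construct may be unaffected, so compare both antibodies on identical lysates.

Lyse in RIPA with protease inhibitors, clear, and freeze aliquots at about 2 mg/ml. Denature in the kit's master mix with DTT, comparing 37 °C for 30 minutes with 50 °C for 15, because boiling aggregates CB1.

On the 12 to 230 kDa module, test your highest doxycycline dose at 0.1, 0.4 and 1.2 mg/ml against each antibody at 1:25, 1:100 and 1:250. Include parental, uninduced and no-primary controls, plus cells given 6 µM tunicamycin throughout induction.

The fusion is about 75 kDa before glycosylation, although apparent sizes shift in capillaries. With anti-SNAP/CLIP, look for a narrow precursor peak and a broader, larger mature one. Tunicamycin should replace the mature peak with a faster one, while Endo H shifts glycosylated precursor. If you see only precursor, label cells with a permeant CLIP dye and scan an ordinary gel for fluorescence.

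Choose a near-saturating antibody concentration and a load in the linear range, then run all eight doses with anti-SNAP/CLIP, summing mature and immature peaks and normalizing to total protein. Use anti-HA only if its pattern matches.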